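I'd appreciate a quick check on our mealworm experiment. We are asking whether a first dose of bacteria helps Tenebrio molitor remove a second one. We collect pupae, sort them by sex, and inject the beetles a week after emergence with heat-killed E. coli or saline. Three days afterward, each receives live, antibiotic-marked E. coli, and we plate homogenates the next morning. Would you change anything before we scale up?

Keep your heat-killed treatment and compare it directly with saline. Dead bacteria are a concern when protection has to carry from larva to adult, where a lasting stimulus such as live cells or beads seems necessary. Your beetles have finished metamorphosis before either injection, so that concern does not apply. Plate the heated suspension to verify killing, give both groups the same measured challenge, and count survivors on selective agar. Then compare log bacterial loads across three independent batches, allowing for sex and batch, and interpret the difference as you normally would.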